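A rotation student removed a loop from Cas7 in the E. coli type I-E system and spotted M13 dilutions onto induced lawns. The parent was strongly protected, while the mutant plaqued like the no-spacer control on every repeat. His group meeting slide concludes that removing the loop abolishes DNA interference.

That conclusion is premature, because plaques can hide weak interference even when the parent protects strongly. He should induce mutant, parent and no-spacer cells, make them competent, and transform them separately with empty, target and escape-mutant plasmids in at least three independent batches. For each batch, he calculates log10(empty / target transformation efficiency) and subtracts the no-spacer value. A reproducible reduction that spares the escape plasmid shows activity. "Undetectable" requires a confidence interval including zero and excluding roughly 0.5, a provisional margin. Evidence for this approach is limited, so a known weakened control helps.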